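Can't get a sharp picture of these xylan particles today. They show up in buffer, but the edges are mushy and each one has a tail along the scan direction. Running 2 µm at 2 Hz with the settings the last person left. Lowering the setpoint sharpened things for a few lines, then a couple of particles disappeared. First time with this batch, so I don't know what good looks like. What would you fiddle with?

Slow the scan first. My best bet is that the feedback can't keep up, so the tip floats off the far side of each particle and leaves a tail. Assuming you're in tapping mode, lowering the setpoint improved tracking but pushed hard enough to knock particles off.

Move to a fresh area and drop to 0.5 to 1 Hz. Retune near the surface, since the inherited settings may not suit your probe. Raise the setpoint until the tip just loses the surface, then lower it until tracking returns, often at 80 to 90% of the free amplitude. Increase the integral gain until you see ringing, then back off by about a third. A free amplitude of a few nanometres is a reasonable start, though tall or sticky particles may need more.

Compare trace and retrace over one particle. If the tail swaps sides and shrinks as you slow down, it is tracking. If the particle shifts between frames or is cut off partway through, it is loosely attached. In that case, try mica coated with 0.01% poly-L-lysine or aminosilane, which helps if your xylan is negatively charged. Let it adsorb for 20 to 30 minutes and rinse away loose material. If every particle has the same tail in both directions, change the probe, which may have picked up xylan by now.

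Should tapping still move them, try a force-curve mode such as PeakForce or QI at roughly 100 to 200 pN, with a probe near 0.1 N/m. A dried sample imaged in air also gives a useful shape reference, although the particles will shrink.

Hydrated xylan can be soft and swollen, so rounded edges may be real. A good image has matching trace and retrace, no tails, and particles that keep their position and height over repeated scans. Zoom out once at the end to check that you haven't swept a clean square.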